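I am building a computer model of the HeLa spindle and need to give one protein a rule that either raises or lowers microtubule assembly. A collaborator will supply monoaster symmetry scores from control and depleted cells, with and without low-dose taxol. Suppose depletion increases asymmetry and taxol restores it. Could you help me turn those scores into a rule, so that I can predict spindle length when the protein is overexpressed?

The usual choice would be to code the protein as a growth restraint, but that could invert your predictions. HeLa cells lacking DRG1, an assembly promoter, show this same phenotype, so the scores establish only involvement in spindle dynamics. Ask for polymerisation assays with purified protein and for spindle regrowth measurements after cold treatment. Because laboratories' results disagree, have your collaborator also compare mitotic EB3 comet speeds with and without depletion before you model faster plus ends. Simulate both signs for now, and fix the sign once polymerisation and regrowth concur.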